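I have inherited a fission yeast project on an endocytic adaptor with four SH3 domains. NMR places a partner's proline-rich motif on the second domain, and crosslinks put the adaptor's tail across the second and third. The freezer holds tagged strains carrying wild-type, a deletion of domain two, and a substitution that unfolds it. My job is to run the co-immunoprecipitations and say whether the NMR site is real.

A partner band arises from all the sites available on the captured adaptor. Below saturation, each contributes roughly its accessible fraction divided by its dissociation constant. With the tail lying across the domains, those fractions could all be small, so I cannot treat wild-type as maximal binding.

Both mutations disturb the tail's resting place. If the adaptor is normally mostly closed, either could free other SH3 domains and bring down more partner than wild-type. The substitution is no safer just because it changes one residue. Scoring these strains for loss alone therefore cannot settle my question.

I will test each domain separately, with a predicted non-binder as a control. I will also delete the partner's motif, which should stop binding at every domain that recognises it. The full-length comparison needs three or more experiments, normalisation to captured adaptor and a tag-only strain. I will avoid fold changes if wild-type is near background.

A gain would only suggest opening. Before claiming that, I would test an independent tail-releasing mutation with and without the deletion.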